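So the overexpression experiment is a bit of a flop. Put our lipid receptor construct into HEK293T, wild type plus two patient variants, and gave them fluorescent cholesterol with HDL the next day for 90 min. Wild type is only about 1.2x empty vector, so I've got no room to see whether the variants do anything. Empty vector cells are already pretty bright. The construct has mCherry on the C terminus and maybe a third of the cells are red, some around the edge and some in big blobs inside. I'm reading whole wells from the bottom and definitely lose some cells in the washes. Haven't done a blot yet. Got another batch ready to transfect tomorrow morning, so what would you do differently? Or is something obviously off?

Nothing sounds fundamentally broken, but the whole-well read is diluting your signal. With a third of the cells transfected, 1.2x overall could mean about 1.6x in the red ones. I'd transfect tomorrow as planned and read by flow.

These are the likely problems, in order:

1. Untransfected cells and cell loss are hiding the effect. Gate on live singlets and compare green signal at matched mCherry levels, using red-negative cells as an internal control. Include mCherry-only, unstained and single-colour controls. Coat with poly-D-lysine and wash gently.
2. The probe is getting in without the receptor. Free fluorescent cholesterol exchanges readily into membranes, which would explain the bright empty vector cells. Assuming this is SR-BI or similar, use DiI-HDL or HDL carrying BODIPY cholesteryl ester, at about 10 µg protein/mL for 1 to 2 hours in serum-free medium with 0.5% fatty acid-free BSA. The green ester is easier alongside mCherry, as DiI overlaps with it. If you only have the current probe, preload it onto HDL, remove free dye and try 15, 30 and 90 minutes. Preloading may not rescue 22-NBD-cholesterol, which associates poorly with lipoproteins and can hide SR-BI activity. That varies between labs and may differ with overexpression, so check it with the specificity controls below before comparing variants.
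3. Some receptor is stuck inside. The red rim is encouraging, but the blobs could be overexpression aggregates or mCherry accumulating in lysosomes. Try your usual DNA amount and a third of it, topped up with empty vector, at about 70% confluence. Compare 24 and 48 hours.

The quickest check is to image a labelled wild-type well. If red-rimmed cells are greener than their neighbours, the readout is your problem. If all are equally green, suspect the probe or construct. Add wells with a 20- to 40-fold excess of unlabelled HDL and, for SR-BI, 1 µM BLT-1 to test specificity.

Save lysate for the blot to check for full-length fusion, and surface-stain unpermeabilised cells if you have an ectodomain antibody, since the variants may simply traffic badly. If wild type stays flat with a better probe, switch to untagged receptor with a separate fluorescent marker.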